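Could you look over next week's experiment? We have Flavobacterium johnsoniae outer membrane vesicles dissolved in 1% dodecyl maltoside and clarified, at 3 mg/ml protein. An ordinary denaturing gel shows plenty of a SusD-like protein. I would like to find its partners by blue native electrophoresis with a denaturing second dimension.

Add a wash before the dye. Vesicle extracts can streak enough to hide abundant complexes, possibly because dissolved lipid survives clarification. Dilute yours roughly tenfold in cold native sample buffer with 0.5% dodecyl maltoside, then return it to its starting volume on a 100 kDa regenerated cellulose ultrafilter. This holds back complexes without much detergent buildup. Reassay the protein, add Coomassie G-250 to about 0.125% and load. The benefit has not been widely tested, so include an equal load of unwashed extract and see whether the spots line up more sharply after washing.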